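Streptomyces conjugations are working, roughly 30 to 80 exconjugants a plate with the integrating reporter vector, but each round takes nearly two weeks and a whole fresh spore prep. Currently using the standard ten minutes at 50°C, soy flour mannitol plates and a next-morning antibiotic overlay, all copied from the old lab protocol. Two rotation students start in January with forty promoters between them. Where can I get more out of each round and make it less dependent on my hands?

Your efficiency is already ample, since you need only three or four clones per promoter. The biggest gain is to stop making fresh spores. Make one large preparation, titre it and freeze single-use aliquots in 20% glycerol at minus 80°C. Test a thawed aliquot against your current method before January.

Keep the ten minutes at 50°C and the soy flour mannitol, checking that it contains 10 mM magnesium chloride. Standardise the hands-on variables: about 10⁸ spores per mating, donors at OD600 0.4 to 0.6 washed twice, consistent plate drying, and an overlay at a fixed 16 to 20 hours. Heat-treat one pooled suspension and divide it among the donors.

Then run ten to twelve constructs per student per round, one plate each, starting a new batch weekly while the last one grows. Include a known-good vector and a no-donor control each time. Six-well plates are worth piloting if space is limiting, though your counts leave little room for scaling down further. If yields fall, try more spores first.

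Have the sequence-verified donors frozen in advance if possible, and let each student do a practice round from your written protocol. The overlay is the step to demonstrate, as spreading easily tears the lawn. Restreak with nalidixic acid, confirm integration by PCR, and assay three independent clones per promoter.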